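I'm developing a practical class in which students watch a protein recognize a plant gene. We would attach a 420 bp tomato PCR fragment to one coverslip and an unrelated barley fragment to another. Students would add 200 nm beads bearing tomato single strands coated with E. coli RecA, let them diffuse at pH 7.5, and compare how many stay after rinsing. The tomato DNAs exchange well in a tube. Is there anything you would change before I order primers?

Yes, order a nested primer pair for each fragment too. Success in a tube does not carry over to short, fully paired targets on glass, and both slides would probably look nearly empty. Even pH 6.5 would only get about one encounter in twenty to hold.

For tomato, prepare a 420-base strand with a 5′ anchor, complementary to the whole bead strand. Use the nested primers to make a 344-base partner that leaves 38 bases uncovered at each end. Isolate each strand by using a 5′-phosphorylated primer for its unwanted complement and digesting with lambda exonuclease. Gel-purify, anneal, and gel-purify again. Build the barley target likewise.

Have students film for 15 minutes, rinse, and divide remaining beads by visits longer than 200 ms. Expect one or two in ten for tomato, and a few per hundred at most for barley or without RecA. Those estimates come from few substrates, so rehearse with yours.

Tell the class that recognition may begin at the exposed ends. To demonstrate actual displacement, put beads on the shorter strand and compare release with and without RecA.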